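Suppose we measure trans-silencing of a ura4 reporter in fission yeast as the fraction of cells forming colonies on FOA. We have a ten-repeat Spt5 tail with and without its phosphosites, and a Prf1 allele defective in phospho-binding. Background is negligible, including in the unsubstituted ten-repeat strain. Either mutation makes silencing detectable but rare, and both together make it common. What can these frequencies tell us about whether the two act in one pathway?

Begin with how a cell becomes silenced. Let site loss cause silencing with probability a, and the partner defect with probability b. If they act independently, a cell escapes both with probability (1 − a)(1 − b), so the double-mutant frequency is a + b − ab. If they break the same connection, the second adds little, giving about max(a, b).

Both arguments assume that nothing else has changed. However, native Spt5 has eighteen repeats. Write the frequency as f(L, S, P), where each variable is 1 if length, site or partner is altered. The pathway question concerns f(0, 1, 1), but we measured f(1, 1, 1).

Can controls bridge the gap? A normal short control gives f(1, 0, 0) ≈ f(0, 0, 0). Matching phosphosite mutants would give f(1, 1, 0) ≈ f(0, 1, 0). Neither constrains what length does when P = 1. If length buffers the combined defect, both equalities can hold while epistasis turns into strong synergy. The missing value must be measured, which gives the procedure.

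1. Synthesize eighteen substituted repeats and place them at the endogenous locus.
2. Measure all eight genotypes. The value f(1, 0, 1) reveals whether truncation alone interacts with the partner.
3. Test both predictions at each length. They differ by at most the smaller single-mutant frequency, so report uncertainty across biological replicates.
4. Assign the pathway at L = 0. Epistasis supports sharing, especially with binding evidence. Synergy only at L = 1 indicates buffering by length. Synergy at both favors separate contributions, though partial-function alleles in one pathway remain possible.
5. Seek hidden length effects in a sensitized background, such as cells lacking RNA interference. Complete deletion need not mimic shortening.
6. Check a second phenotype. A tag is another variable, so combine any tagged wild-type partner with each array.

This reasoning supplies no mechanism, and experimental support comes from one protein pair, so the prevalence of such reversals is unknown.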